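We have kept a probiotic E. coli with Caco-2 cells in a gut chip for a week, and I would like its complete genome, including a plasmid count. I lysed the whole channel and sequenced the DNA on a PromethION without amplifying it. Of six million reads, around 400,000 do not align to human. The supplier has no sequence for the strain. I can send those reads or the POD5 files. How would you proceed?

A quick assembly of those 400,000 reads could count human repeats as plasmids and leave the real chromosome in pieces. Many of them, possibly most, may be human or simply poor reads. I would select on Dam methylation, which marks E. coli DNA and is readable without the supplier's sequence.

Send the POD5 files. I will basecall for 6-methyladenine, carrying the MM and ML tags through alignment to a complete human reference with mitochondria. Each read's score will be its methylated Dam sites (probability above 0.8) divided by its decisive ones (above 0.8 or below 0.2). I will begin with nonhuman reads having at least three decisive sites and a score of 0.5 or more, then refine that untested threshold using your human reads as background. Depth and assembly will both come from the selected set.

Each proposed plasmid must show Dam methylation and no human-repeat match. Parallel assemblies of all unaligned reads and a size-matched random draw will show whether selection helped. Before fixing the count, we should search the excluded reads for small plasmids and follow up by PCR.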